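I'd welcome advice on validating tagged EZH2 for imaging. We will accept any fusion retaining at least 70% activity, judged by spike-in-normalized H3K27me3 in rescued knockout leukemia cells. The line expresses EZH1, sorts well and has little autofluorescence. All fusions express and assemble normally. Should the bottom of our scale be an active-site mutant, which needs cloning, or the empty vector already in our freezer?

With a fixed pass mark, it matters whether either baseline produces signal that your test samples lack, because that signal comes off their scores. Pharmacologists face this when an injected antibiotic, intended as a gut-sparing control, alters microbial metabolites much as the oral drug does.

Your empty vector could be that injected arm, with EZH1 probably supplying the extra methylation. A fusion just above 70% could then be rejected.

Clone the mutant. EZH1 accumulates after knockout, and both working and dead EZH2 reverse the rise, so dead rescue better matches your fusions' background. Use Y731F, checking isoform numbering, and confirm matched expression, assembly and EZH1 levels. Apply your threshold to 100 × (fusion − dead)/(untagged wild type − dead), calculated within each replicate.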